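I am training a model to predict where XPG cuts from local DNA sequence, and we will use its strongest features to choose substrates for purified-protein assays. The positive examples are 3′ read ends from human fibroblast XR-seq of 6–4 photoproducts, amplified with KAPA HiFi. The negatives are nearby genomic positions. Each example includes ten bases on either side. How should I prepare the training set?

A model trained straight away could learn your adapter and send you off to test irrelevant substrates. When a fragment lacks its 3′ adapter, the PCR primer can settle on adapter-like insert bases, which are subsequently trimmed. Your label then sits too near the lesion, followed by an easily learned triplet. Held-out accuracy will not expose this, because the test data share the error.

Audit the labels first. Group reads by length and measure the proportion whose next three reference bases, in read orientation, equal the adapter's opening three. Divide by the product of those bases' background frequencies. Ratios well above one, peaking in short reads, point to mispriming.

In that case, delete matching positives across all lengths without trying to reposition them. Delete matching negatives as well, or the model will learn that XPG avoids the triplet. If ratios stay near one, leave both sets intact.

After training, question features resembling the adapter's first two bases before ordering substrates. Cytosine deamination cannot validate these labels, because that check does not work for 6–4 photoproducts.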